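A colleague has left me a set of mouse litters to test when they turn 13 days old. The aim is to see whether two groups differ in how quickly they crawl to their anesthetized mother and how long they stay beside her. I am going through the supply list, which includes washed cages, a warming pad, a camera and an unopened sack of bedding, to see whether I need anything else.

That unopened sack is the only bedding listed, so nothing underfoot will smell like home. Most pups could freeze on it, and I can't count on their mother's odor to get them moving. I would be timing fear and calling it attachment. For every trial I'll work 30 cc of used bedding from that pup's own cage into 100 cc of clean corncob and spread it uniformly. Since evidence for those proportions is slim, I'll first watch untreated pups from several litters to make sure most walk over to her.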